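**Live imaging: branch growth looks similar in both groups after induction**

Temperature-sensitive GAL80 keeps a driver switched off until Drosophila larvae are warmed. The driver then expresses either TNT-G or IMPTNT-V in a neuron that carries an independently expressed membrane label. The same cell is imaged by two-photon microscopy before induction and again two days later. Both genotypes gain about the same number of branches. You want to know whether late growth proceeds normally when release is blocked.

**Possible cause**

Growth may be unaffected, or both constructs may have changed it. IMPTNT-V, although called inactive, can slightly alter branching and may have residual activity. The first image cannot settle this, because it does not show how much the cell would have grown without either protein.

**What to do**

1. Rerun the experiment with a third group that has the driver, GAL80 and label but no toxin construct. This is the essential repair. Match the background, warming and laser exposure, and retain IMPTNT-V to control for transgene expression. If microscope time is tight, image fewer regions.
2. Subtract each cell's first branch count from its second. Keep dendrites and terminals apart, as they can respond in opposite directions.
3. Average these gains to obtain R for label only, I for IMPTNT-V and T for TNT-G. Put confidence intervals on T − R (the whole effect), I − R (the control's effect) and T − I (what active toxin adds).
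4. Verify that differences in label brightness do not account for the counts.

**Reading the outcome**

Accept the control as neutral only when the I − R interval rules out any shift you would care about. If T − R is also tightly bounded near zero, growth is essentially normal. If I falls between R and T, your original comparison may have understated the effect. If both toxin groups depart equally from R, either residual activity or a nonspecific effect could be responsible.

Before blaming lost neural activity for a change, repeat the induction with Kir2.1, because the toxin could affect growth directly by disturbing vesicle traffic.

**Limits**

The control's effect is documented in just one cell type, where it was small and its cause was unresolved. No standard correction exists, so rely on your own I − R. Two groups can be enough when you only need to detect a large change.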